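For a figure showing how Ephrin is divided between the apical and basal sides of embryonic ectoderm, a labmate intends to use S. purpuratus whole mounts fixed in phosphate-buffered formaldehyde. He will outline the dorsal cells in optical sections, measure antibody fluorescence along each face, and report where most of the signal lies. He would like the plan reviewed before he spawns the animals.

The basal share is likely to come out too low. These cells send actin-containing threads, called cytonemes, up to 15 µm into the blastocoel. When embryos are fixed in PEM, which stabilizes the cytoskeleton, the threads account for most of the visible dorsal Ephrin. Plain buffered formaldehyde gives convincing dorsal staining without showing them. The evidence for that loss is sparse and not quantitative, so there is no correction factor he could apply afterward.

The main revision is therefore at the bench. He should follow an established sea urchin recipe for formaldehyde in PIPES, EGTA and magnesium, since formulations may differ in performance. Twenty minutes is sufficient with a modified PEM. He can then wash in PBS, block, and add phalloidin to his Ephrin stain to verify actin in the threads.

His outlines also need to grow. Working from profile views, he should identify the basal edge by DIC and include entire threads, using the Ephrin-negative ventral ones as a control. With PEM fixation and those wider outlines, he should go ahead.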